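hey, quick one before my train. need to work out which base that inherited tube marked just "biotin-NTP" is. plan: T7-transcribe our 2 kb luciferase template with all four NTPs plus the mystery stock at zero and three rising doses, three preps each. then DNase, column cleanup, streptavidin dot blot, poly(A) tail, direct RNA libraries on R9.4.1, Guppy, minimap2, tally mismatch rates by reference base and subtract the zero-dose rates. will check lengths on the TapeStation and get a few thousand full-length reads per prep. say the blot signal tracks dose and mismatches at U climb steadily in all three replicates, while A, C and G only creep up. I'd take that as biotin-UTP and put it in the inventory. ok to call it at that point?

The identification depends on whether sequencing errors land on the base that carries the biotin, so it helps to follow the label through the workflow.

Free biotin-NTP could contaminate the blot, but the column should remove most of it, and free nucleotides bind membranes poorly. A signal that tracks dose therefore supports incorporation. Salts in the stock or the analogue itself could hinder T7 polymerase, but truncation would show on the TapeStation, and polymerase errors should remain far rarer than nanopore errors. Tailing follows cleanup, and the tail is not aligned, so it should not affect the tally. Heavily labelled molecules may stall in the pore and drop out of the full-length reads, although that would mainly weaken the trend.

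The harder problem is what biotin does to the reading of its neighbours. An R9.4.1 pore senses roughly five bases at once, and a bulky group on a long linker can also disturb the motor protein from further away. Guppy interprets these unfamiliar signals as ordinary sequence, placing errors wherever an alternative call fits best. Because U and C are already easily confused, a label on another base, particularly C, could raise mismatches mostly at nearby U positions. Subtracting the zero-dose rates removes baseline errors but not this unequal sensitivity to disturbance. The artefact would also rise with dose and repeat in every prep, while the blot would look the same whichever base was labelled.

Biotin-UTP would be the most likely identity, but the risk of mislabelling is high enough to justify one check before it enters the inventory. Repeat the transcription and dot blot at a fixed mystery dose, raising each ordinary NTP in turn roughly fivefold from a low starting concentration and loading equal amounts of RNA. The matching nucleotide should compete with the analogue and reduce its incorporation. If only extra UTP clearly suppresses the signal, the tube can be recorded as biotin-UTP with high confidence.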